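A water drop spreads completely flat on a hydrogel implant carrying a thick polymer brush. That looks like success, yet the implant can scar more than an uncoated one, probably because prolonged chain growth roughens it. A barely detectable brush does better.

I find a similar shape in ketone labelling of natural organic matter. Product rises with reagent dose and then drops, for no known reason, until overdosed samples resemble underdosed ones. In neither case does the strongest treatment give the best result.

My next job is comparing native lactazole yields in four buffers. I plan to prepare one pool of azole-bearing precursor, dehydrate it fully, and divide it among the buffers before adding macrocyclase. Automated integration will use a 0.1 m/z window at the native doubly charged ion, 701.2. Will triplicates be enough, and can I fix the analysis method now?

Every replicate inherits one step taken to its extreme, where the desired form may already have come and gone. Full dehydration is my flat water drop, an attractive endpoint that overshoots. As with the ketones, the weak signal would suggest too little reaction. I would be ranking buffers on a minor product, however many replicates I ran.

With macrocyclase absent, the dehydratase takes all five free serines despite the azoles. My main product would be Dha4-lactazole, 18 Da light, unseen at 692.20. Sharing only the azole stage and adding both later enzymes together would shift it to 18 Da heavy, near 710.2.

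I'll drop the pool and start each replicate from unmodified precursor with all enzymes, 1–2 µM each, overnight at 25 °C. I'll integrate all three ions, and let the scatter of pilot triplicates set the final number.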